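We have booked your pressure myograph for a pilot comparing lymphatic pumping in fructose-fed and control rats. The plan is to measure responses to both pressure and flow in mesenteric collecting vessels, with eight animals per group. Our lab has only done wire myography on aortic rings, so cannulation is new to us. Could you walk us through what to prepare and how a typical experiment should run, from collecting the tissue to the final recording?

Practise cannulation on three or four spare rats first, confirming that flow slows their vessels, then alternate groups, with matched fasting.

- Prepare albumin-supplemented physiological saline (pH 7.4), fine forceps, suture loops and resistance-matched pipettes with tips near 100 µm.
- Pin out fresh mesentery and clear fat from a two-valve segment, handling only its ends. Longer segments often barely respond to small gradients, probably because their resistance limits shear.
- Tie onto bubble-free cannulas, valves pointing towards the outlet, and check for leaks.
- Equilibrate at 37°C and 3 cmH₂O for 45 to 60 minutes, replacing vessels that leak or never pump.
- Record diameter at 1, 3, 5 and 7 cmH₂O, five minutes each.
- Apply gradients of 2, 4 and 6 cmH₂O, holding mean pressure at 5.
- Repeat the pressures in calcium-free saline with EGTA for passive diameters.

Luminal 1 mM L-arginine can make longer segments respond, but boosting nitric oxide could mask a diet effect.

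Compare frequency, amplitude, tone and ejection fraction, counting each rat once.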